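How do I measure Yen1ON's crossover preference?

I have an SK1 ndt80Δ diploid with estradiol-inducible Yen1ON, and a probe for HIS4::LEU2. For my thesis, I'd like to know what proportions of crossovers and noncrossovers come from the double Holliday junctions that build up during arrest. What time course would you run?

Breaks keep forming during arrest and skew Yen1ON products toward crossovers. Once breaks stop, expect roughly equal amounts.

Check whether products rise without induction. If so, use a REC104-FRB anchor-away strain. Split it at seven hours between DMSO and 1 µg/mL rapamycin, which stops new breaks. At eight, split each between vehicle and 4 µM β-estradiol. Confirm that rapamycin alone gives a plateau.

Divide crossover gain by noncrossover gain over hours eight to twelve, first subtracting uninduced gains in the DMSO pair. Compare the ratios, and use the rapamycin one for your accumulated junctions.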